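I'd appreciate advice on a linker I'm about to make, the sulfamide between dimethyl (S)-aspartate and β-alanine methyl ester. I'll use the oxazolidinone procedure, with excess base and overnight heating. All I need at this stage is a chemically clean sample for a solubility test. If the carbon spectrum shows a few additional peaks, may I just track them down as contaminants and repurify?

Yes, compare those peaks with spectra of your starting materials and solvents, then repurify to remove what matches. Extra signals can mean an epimer when this route joins two chiral partners, such as aspartate and glutamate. But β-alanine is achiral, so your product has one stereocentre. Inverting it gives an enantiomer with the same ordinary NMR spectrum, and any racemization would be a separate question for chiral HPLC. If peaks survive purification, warm the NMR sample to look for rotamers. Keep your procedure and take the clean material into the solubility test.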